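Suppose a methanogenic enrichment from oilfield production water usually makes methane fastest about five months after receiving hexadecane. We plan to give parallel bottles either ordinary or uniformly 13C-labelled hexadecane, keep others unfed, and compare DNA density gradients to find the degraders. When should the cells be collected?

A gradient reflects growth up to harvest, and growth time equals incubation time minus lag. Equal incubation times therefore give equal growth times only if the lags match. In such enrichments, labelled hexadecane can add many weeks of lag, for unknown reasons, so month five could yield little labelled DNA.

Each lag must therefore be observed. Measure methane every week or two in at least three bottles per treatment, subtracting the unfed controls. Allow spare labelled bottles and extra months, and harvest only active bottles, during each treatment's own exponential phase.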